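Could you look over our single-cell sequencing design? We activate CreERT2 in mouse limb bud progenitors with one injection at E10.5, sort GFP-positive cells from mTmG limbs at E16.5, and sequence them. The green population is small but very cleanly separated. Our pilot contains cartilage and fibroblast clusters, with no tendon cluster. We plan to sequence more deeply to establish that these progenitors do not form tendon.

Test the reporter before buying more reads. Sequencing cannot recover descendants that never turned green, and a clean sorting gate can hide recombination tenfold lower than another Rosa26 allele would give.

1. Generate driver-positive siblings carrying mTmG or R26R-EYFP, induced in the same mother.
2. Compare fluorescent cells as a proportion of live cells, litter by litter, since either allele might prove better here.
3. Sequence cells from the more efficient line, and check tendon sections for labeling.

Leave tendon open as a possible fate in the meantime.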